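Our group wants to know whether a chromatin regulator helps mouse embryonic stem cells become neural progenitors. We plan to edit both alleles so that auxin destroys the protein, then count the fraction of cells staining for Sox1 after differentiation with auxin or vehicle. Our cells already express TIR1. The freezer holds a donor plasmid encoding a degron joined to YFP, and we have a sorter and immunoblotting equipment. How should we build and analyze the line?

Start from what sets the counted fraction. Write it as f(a), where a is the regulator's activity and normal activity equals one. The parent gives P = f(1). A tag preserves some share t of that activity, so vehicle gives V = f(t). Complete depletion gives I = f(0).

You want f(1) − f(0), but the treatment measures f(t) − f(0). If differentiation requires high activity and YFP pushes t below that requirement, the measured difference vanishes even with perfect degradation. A less demanding process, such as proliferation, could still respond. The most useful decision is therefore to keep t high when you design the tag.

1. Build a donor that adds only a linker, a minimal degron and HA. Include YFP only if you must image the regulator live.

2. Enrich edited cells with a separately expressed drug marker, or sort on transient fluorescent Cas9. Isolate clones and genotype both alleles.

3. Immunoblot for HA over an auxin time course, and choose a treatment that clears the protein.

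4. Differentiate the parent and tagged cells together, each with and without auxin, in at least three biological replicates. Use the exact Sox1 protocol planned for the experiment.

5. Calculate the tagging cost, 1 − V/P, and the depletion effect, 1 − I/V. Interpret the latter as the regulator's contribution when the former is near zero and auxin does not affect the parent.

6. If V lies well below P and I resembles V, leave the question of function open. Relocate the tag or perturb the gene independently.

The evidence favoring small tags is narrow and does not prove that size itself causes the damage. An HA-degron can impair a protein too, while many fluorescent fusions work well. Step 4 tells you which case you have, and a fluorescent line that passes it needs no replacement.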